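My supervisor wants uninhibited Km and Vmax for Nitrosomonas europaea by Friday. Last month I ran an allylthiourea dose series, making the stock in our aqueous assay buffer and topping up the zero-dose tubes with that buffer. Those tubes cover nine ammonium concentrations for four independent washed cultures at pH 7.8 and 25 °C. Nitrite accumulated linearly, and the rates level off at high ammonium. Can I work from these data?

Yes, you can use the zero-dose tubes. Borrowing controls becomes risky when the inhibitor arrives in DMSO. As little as 0.1% can pull apparent Km and Vmax down by something like 10% to a third while cultures grow normally, with Nitrosospira multiformis apparently affected more than N. europaea. Not every lab sees the same response, so any future DMSO controls should be verified against solvent-free curves. Your stock and top-up were plain buffer, which means you already have the solvent-free reference.

1. Convert each nitrite slope to a rate per cell or per unit of protein.
2. Use nonlinear regression to fit v = Vmax × S/(Km + S) for each culture, taking S as total ammonium, and inspect the residuals.
3. Summarize each parameter as mean ± 3.18 × SD/2, the 95% interval for four cultures.
4. Give the assay conditions with the results. To express Km as free ammonia, multiply by 1/(1 + 10^(9.25 − 7.8)), or about 0.034.

You need no further experiment or correction before Friday.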